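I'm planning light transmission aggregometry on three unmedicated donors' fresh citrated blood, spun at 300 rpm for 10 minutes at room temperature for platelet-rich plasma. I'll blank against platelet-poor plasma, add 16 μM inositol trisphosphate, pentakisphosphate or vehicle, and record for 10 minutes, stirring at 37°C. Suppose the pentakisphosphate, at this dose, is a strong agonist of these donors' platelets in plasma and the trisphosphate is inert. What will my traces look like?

The trace follows how much light gets through the suspension, with platelet-rich plasma set to 0% and platelet-poor plasma to 100%. A strong agonist gathers the platelets into large clumps, clearing the plasma and raising transmission.

Could the platelets be unable to respond by the time you test them, leaving everything flat? That would take something like an antiplatelet drug, chilling, many hours of storage, severe calcium depletion or a lack of stirring. Your donors are unmedicated, and the blood is fresh and handled at room temperature. Citrate leaves enough free calcium for aggregation, the plasma supplies fibrinogen, and stirring at 37°C provides the collisions. There is no good reason to expect unresponsive platelets here.

The spin is too gentle to harm them, too. In a typical benchtop rotor, 300 rpm is only roughly 15 × g, so you may get a thin plasma layer. If it is scant or pink, spin at the usual 150 to 200 × g to collect enough clean plasma for your cuvettes.

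Ten minutes is ample, since strong responses are mostly complete within about five. The donors will probably differ somewhat in slope and final height, but all should go in the same direction.

So the vehicle and trisphosphate traces will stay near baseline and overlap, with perhaps a small blip on addition and a few percent of drift. The pentakisphosphate trace may dip briefly as the platelets change shape, and will then climb steeply, growing noisier as large aggregates cross the beam. Expect it to level off within a few minutes at roughly 70 to 90% aggregation and stay there for the rest of the recording, in all three donors.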